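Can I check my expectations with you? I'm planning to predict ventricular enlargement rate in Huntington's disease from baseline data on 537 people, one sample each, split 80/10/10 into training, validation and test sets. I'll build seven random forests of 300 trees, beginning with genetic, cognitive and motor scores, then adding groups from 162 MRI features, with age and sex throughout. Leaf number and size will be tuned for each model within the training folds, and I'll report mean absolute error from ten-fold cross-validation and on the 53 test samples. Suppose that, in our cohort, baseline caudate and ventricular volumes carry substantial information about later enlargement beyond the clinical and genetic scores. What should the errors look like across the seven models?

My first expectation is a step down followed by a plateau. The model with only genetic, cognitive and motor scores, age and sex should have the highest error, or close to it. Error should drop when the caudate and ventricular volumes enter, in two steps if they arrive in separate groups. Groups added earlier may help a little by acting as proxies for atrophy, while later ones will help only if they contribute something new.

What could undo that? These forests are flexible and each is tuned separately, so I wonder whether the larger models might look better just because they have more features with which to fit noise. That would certainly lower training error. But you are tuning within the training folds and scoring on people the forest hasn't seen, with one sample per person, so memorised noise earns no systematic advantage. All seven get the same tuning procedure, and averaging 300 trees keeps the fits fairly stable. If anything, a pile of uninformative features pushes held-out error slightly upwards by diluting the useful ones at each split. With several hundred training cases and a substantial signal, that is unlikely to erase the gain.

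The two evaluations won't be equally smooth. With 53 test samples, the standard error of each mean absolute error will be roughly a tenth of its value, although differences between models scored on the same people are usually tighter. Similar models may swap places there, and cross-validation should show the shape more clearly.

So your expectation holds. You should see a clear fall in cross-validated error once caudate and ventricular volumes are included, then little change or a slight rise, with a noisier version of that pattern in the test set. The drop will reflect real predictive information in those volumes.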